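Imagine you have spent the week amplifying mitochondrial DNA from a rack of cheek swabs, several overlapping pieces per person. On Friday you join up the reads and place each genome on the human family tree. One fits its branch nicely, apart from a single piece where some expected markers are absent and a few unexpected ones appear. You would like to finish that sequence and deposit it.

Most people would redo that piece and trust the genome if the variants return, but this never asks whose DNA the other pieces came from. Usually the majority is right. Occasionally, though, your misfit is the only piece from the correct swab, and naturally it repeats perfectly.

So take out the original extract, because old PCR tubes preserve the mistake. Amplify and read the misfit end to end, plus a majority piece that tells the lineages apart. If only the misfit switches lineage, replace all of it. If the majority switches instead, start that genome over.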